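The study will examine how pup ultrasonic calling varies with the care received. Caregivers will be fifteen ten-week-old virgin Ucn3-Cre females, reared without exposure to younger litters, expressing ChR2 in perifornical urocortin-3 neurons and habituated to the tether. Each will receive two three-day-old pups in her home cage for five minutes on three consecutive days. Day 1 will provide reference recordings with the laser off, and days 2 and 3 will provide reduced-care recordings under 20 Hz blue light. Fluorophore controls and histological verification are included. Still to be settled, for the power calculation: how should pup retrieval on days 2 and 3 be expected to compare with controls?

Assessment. The natural expectation is a large fall in retrieval, because perifornical urocortin-3 neurons promote neglect of pups and aggression towards them. That expectation applies most securely to a female whose response to infants is still unsettled, so the forecast depends on her state when the light first comes on.

Several possible distortions are minor. Tether habituation limits interference with carrying, and fluorophore controls share any effect of heating or visible light. Histology will identify missed targets, and 20 Hz is within the range ChR2 can follow. Nor should control retrieval be too rare to reduce, since virgin laboratory females commonly accept pups in the home cage, and three-day-old pups call readily when displaced.

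The order of sessions is harder to dismiss. These females have never met younger litters, so day 1 is their first experience of pups as well as a reference recording. Each can sniff, lick and retrieve without interference. Such experience strengthens maternal responding, plausibly through preoptic circuits that oppose the pathways for avoidance and attack. Stimulation on day 2 must therefore overturn a behaviour already practised, which may be much harder than preventing its first appearance. Five minutes is brief compared with full sensitization, and this is the main uncertainty, but it allows several complete, rewarding interactions followed by a night of consolidation. Any care given on day 2 would add further practice. Controls cannot restore the contrast if both groups have become reliable retrievers.

The working forecast is that retrieval on days 2 and 3 will be close to that of controls, with most pups retrieved and perhaps somewhat longer latencies. Confidence is moderate, at roughly two chances in three. The power calculation should assume a small difference, which fifteen females are unlikely to resolve, leaving a real risk that the reduced-care recordings contain nearly normal care. The one precaution warranted is to stimulate from the very first pup encounter, taking reference recordings from fluorophore controls matched for day.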